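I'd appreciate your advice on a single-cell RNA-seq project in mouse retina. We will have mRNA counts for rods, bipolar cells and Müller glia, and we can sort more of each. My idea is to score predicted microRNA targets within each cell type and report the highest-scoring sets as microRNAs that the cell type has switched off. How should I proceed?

Base any claim of "switched off" on a microRNA measurement. In microarrays of whole mouse tissues, microRNAs with elevated targets are not detectably rarer than those whose targets show no shift. Depressed targets do mark greater average abundance there, except in heart. Whether single-cell counts behave likewise is unsettled, but if so, you would declare expressed microRNAs absent.

1. Pool the counts by cell type and animal. Compare each microRNA family's conserved TargetScan targets with all expressed predicted targets, and class the family as lowered, raised or unshifted.
2. Look for existing microRNA measurements from matching sorted cells. Estimate the abundance differences for lowered versus unshifted and raised versus unshifted, with confidence intervals.
3. If lowered families are more abundant and raised ones show no difference, nominate active candidates from lowering only. Let raised targets hint at scarcity only if that group is reproducibly scarcer.
4. If measurements are unavailable, intervals are wide or neither group differs, go straight to RT-PCR.

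For each microRNA central to the paper, sort the cells and run a validated assay.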